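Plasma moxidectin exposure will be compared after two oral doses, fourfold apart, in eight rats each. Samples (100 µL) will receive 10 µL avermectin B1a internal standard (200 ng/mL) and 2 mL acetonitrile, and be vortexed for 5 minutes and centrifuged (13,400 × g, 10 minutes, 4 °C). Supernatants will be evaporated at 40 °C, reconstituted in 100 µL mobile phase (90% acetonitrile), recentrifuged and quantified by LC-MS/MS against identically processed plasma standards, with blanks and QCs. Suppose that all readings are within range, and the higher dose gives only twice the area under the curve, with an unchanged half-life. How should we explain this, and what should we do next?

Moxidectin is very lipophilic and extensively bound in plasma, so some could be discarded with the pellet. However, twenty volumes of acetonitrile with five minutes of vortexing will denature its carriers and dissolve the drug readily. Any fractional loss is shared by the plasma standards and partly tracked by the related internal standard. To create this result, recovery would have to halve in the high-dose samples but not in standards and QCs at the same concentrations, which is implausible.

We will therefore read the result as less than dose-proportional exposure, with dose-normalised AUC halved. The unchanged half-life argues against faster elimination and points to roughly halved relative oral bioavailability, most likely because dissolution or solubility limits absorption of this poorly water-soluble drug.

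Next, we will estimate the dose-normalised AUC ratio with its confidence interval and compare Cmax and Tmax. We will then repeat both doses, with an intermediate one, in a better-solubilising vehicle at constant volume. Restored proportionality would support solubility-limited absorption, and an intravenous arm would establish clearance and absolute bioavailability.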